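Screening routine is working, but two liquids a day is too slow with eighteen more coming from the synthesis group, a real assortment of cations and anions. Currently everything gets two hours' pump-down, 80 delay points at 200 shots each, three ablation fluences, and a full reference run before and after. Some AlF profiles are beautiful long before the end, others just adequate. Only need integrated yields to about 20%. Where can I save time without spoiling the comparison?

Cut the scans first. Use one fluence, your highest, and about 25 delays at 100 shots each, concentrated around the peak but covering the baseline and tail. That is roughly twenty times fewer shots. Thin your existing data to confirm that the integrals agree within 10%, and repeat sweeps only for weak samples until they reach that precision.

Budget those repeats from one quick sweep per anion, since surface fluorine predicts yield poorly. Triflate can give a tenth of bistriflimide's signal, needing ten times the shots for equal precision, or a hundred times if background dominates.

Replace the full references with the same short scan, shared between consecutive samples, and investigate drifts above 10%. Keep one full reference daily.

Pump-down then dominates, so degas upcoming liquids overnight in a separate vacuum vessel. Shorten the two hours only where pressure and yield have settled, since viscous or hygroscopic liquids take longer.

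Where signal allows, retain three fluences for one member of each anion family and any surprises, because their responses may differ. Expect three or four liquids daily, or more with faster pumping.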